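Read the ratio hastily, and you might think that a yeast mutant lacking nuclear Pif1 repairs DNA well. But the score divides by colonies from a control plasmid, and one bearing telomere repeats can fail in that mutant, probably because of those repeats.

You could equally mistake two genes for partners in RNA sequencing data. Normalisation assumes that each grows in proportion to total reads. If both depart from that in the same direction, their correlation is pushed upward.

Each time, the divisor breaks an assumption, and we misread the result as biology.

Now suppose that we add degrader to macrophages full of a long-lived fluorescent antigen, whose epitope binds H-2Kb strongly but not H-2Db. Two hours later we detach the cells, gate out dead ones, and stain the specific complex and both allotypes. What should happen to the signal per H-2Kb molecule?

Notice that we are dividing again, by something that treatment can reach. H-2Kb is our control plasmid, our read total. Expect the ratio to rise, but probably by less than the complexes do, so that you would underrate the degrader.

Why? Class I molecules appear to be waiting for peptides, and a flood from one protein can increase the presenting allotype's total. The evidence is thin, so measure how much. Report the total beside the specific signal, after subtracting antigen-free background from the latter. To test specificity, let H-2Kb move, and check that H-2Db stays level and that degrader changes neither in parental cells.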